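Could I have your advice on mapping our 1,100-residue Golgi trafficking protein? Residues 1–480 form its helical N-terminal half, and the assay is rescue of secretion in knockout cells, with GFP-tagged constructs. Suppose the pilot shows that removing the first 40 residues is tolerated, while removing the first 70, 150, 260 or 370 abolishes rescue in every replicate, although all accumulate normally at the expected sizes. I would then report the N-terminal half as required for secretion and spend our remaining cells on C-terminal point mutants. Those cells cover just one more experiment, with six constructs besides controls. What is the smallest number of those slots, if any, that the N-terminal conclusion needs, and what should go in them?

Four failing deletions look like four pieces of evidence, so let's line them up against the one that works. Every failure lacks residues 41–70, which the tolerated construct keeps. Reading that as a requirement assumes that a construct fails because of what it has lost. Could it fail because of what it keeps? Every inactive construct still carries part of the helical half, and even the longest deletion leaves residues 371–480. A broken helical fold could misdirect the protein or obstruct its other half while accumulating at the expected size. All four failures could share that one artefact.

The explanations part company when we remove the whole region. If it supplies something essential, residues 481–1,100 alone will fail too. If the leftovers are the trouble, rescue could return. We cannot work out which applies here, or how strong any recovery would be, so we have to make that construct.

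We should use one slot for GFP-tagged Δ1–480 and five for C-terminal mutants, since the pilot alone risks calling a dispensable half essential. Compare it with knockout controls closely enough to see weak rescue, and check that it accumulates. Any clear rescue means the half is not strictly required in this assay, while failure would support a requirement without proving it.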